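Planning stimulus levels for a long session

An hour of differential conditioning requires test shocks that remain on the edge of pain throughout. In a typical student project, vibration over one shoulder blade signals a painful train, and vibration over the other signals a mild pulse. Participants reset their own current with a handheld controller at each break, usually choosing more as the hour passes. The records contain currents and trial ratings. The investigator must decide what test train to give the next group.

Choose something well below the self-set threshold. A shock probably hurts less under one's own control than when it arrives unannounced among painful ones. Settings that seem certain to be mostly painless can hurt on roughly three trials in four. Frequent resetting preserves this bias, and ratings may climb even as higher currents suggest habituation.

On a −50 to +50 scale with pain threshold at zero, have participants set five pulses to −5 or lower, accompanied by a neutral vibration. At that current, give one pulse for mild trials, seven for painful trials and no more than three for tests.

Even this may overshoot, so rehearse the full randomized procedure. About half the test ratings, averaged over cues, should exceed zero. If more do, try two pulses or −10. These adjustments are unproven, so rehearse again and verify that the long train remains painful.

Plot current, ratings and proportion painful by block, suspecting excessive upward adjustment when current and ratings rise together. Give both cues identical tests, and score learning as their within-person difference.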